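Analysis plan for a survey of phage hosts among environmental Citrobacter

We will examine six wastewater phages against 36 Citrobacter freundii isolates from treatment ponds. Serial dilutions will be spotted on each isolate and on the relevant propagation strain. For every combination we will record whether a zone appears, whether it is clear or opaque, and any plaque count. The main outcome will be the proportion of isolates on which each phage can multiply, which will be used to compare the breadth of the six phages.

Pairs with plaques will be reported with their efficiency of plating, calculated as the titre on the isolate divided by the titre on the propagation strain. Values approaching one will establish host status without further work.

Every pair with an opaque zone and no plaques will be tested in broth before classification. Among clinical Klebsiella pneumoniae, some such pairs amplify phage, though most do not, so neither automatic inclusion nor automatic exclusion is reliable. It is not established that this extends to Citrobacter. We will check because missed hosts could alter the ranking of the phages.

Exponential-phase cells in LB will receive 0.1 phage per cell, and the starting titre will be measured. Following the Klebsiella conditions, cultures will be shaken at 110 rpm for 24 hours at 37 °C. Cells will then be removed and the phage titrated on its propagation strain. Each of three independent runs will include phage in sterile medium, phage with the propagation strain, and the isolate without phage.

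Runs in which the propagation control does not amplify will be repeated. Where an isolate without added phage yields plaques, scoring will wait until the progeny have been identified.

For each run we will calculate log10(final titre/starting titre). Our working criterion will be a reproducible increase exceeding both titration error, estimated from replicate titrations, and any change in sterile medium. We will set no tenfold minimum, because rises in Klebsiella can be smaller than that.

An increase will not be attributed to the bulk stock, since an enriched variant or released prophage could also produce it, and it will not be taken as evidence of growth suppression. Pairs without a zone will be reported as plate-negative and untested in broth.

For each phage, we will present plaque-forming hosts and hosts that amplify in broth in separate columns, followed by their combined proportion of the 36 isolates. Zone-only pairs that miss the criterion will be labelled "no amplification detected under these conditions" and will not count as hosts.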